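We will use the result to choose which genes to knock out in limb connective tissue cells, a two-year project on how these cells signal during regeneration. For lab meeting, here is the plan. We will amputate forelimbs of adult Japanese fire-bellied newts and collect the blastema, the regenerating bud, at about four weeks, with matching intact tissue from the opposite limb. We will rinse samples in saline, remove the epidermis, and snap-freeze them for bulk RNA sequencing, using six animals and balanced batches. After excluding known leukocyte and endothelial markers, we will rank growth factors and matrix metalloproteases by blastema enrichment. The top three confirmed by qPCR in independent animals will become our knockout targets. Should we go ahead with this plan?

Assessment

Removing the epidermis may leave a little wound epithelium, which expresses some matrix metalloproteases very strongly, so even a small remnant could affect your ranking. By comparison, systemic responses in the opposite limb worry me little, since they would mostly shrink differences. Six paired animals and balanced batches should reveal the large changes you want.

The harder question is which cells supply those changes. A saline rinse removes surface blood but leaves cells trapped in vessels and tissue. Newt red cells are nucleated and transcriptionally active, and their transcripts include growth factors and matrix metalloproteases, though results on this differ between labs. A regenerating bud has immature vessels where blood can collect, while intact limb RNA comes substantially from muscle. If red cells supplied a tenth of blastema RNA and a hundredth of control RNA, a gene confined to them would appear tenfold enriched without any change in connective tissue. Ranking by enrichment favours exactly such genes, because their baseline is so low.

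Excluding leukocyte and endothelial markers does not address this. It deletes those marker genes from your list while leaving everything else those cells express, including macrophage proteases, and it does nothing about red cells. Independent qPCR would reproduce the same mixture and confirm the enrichment without identifying its source. You could then spend two years knocking out a gene in cells that barely express it. Perfusion would reduce circulating blood, but would leave clots and cells outside vessels.

I would go ahead with the sequencing, but would not select knockouts on qPCR alone. Add one step by localising a longer shortlist with in situ hybridisation on four-week blastema sections, using a connective tissue marker such as Prrx1 alongside globin to identify red cells. I cannot say how many candidates will fail, but I consider a blood-derived hit a serious risk, and I am sure the present checks would not expose it. Your three targets should be the highest-ranked genes clearly expressed in the connective tissue cells themselves.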